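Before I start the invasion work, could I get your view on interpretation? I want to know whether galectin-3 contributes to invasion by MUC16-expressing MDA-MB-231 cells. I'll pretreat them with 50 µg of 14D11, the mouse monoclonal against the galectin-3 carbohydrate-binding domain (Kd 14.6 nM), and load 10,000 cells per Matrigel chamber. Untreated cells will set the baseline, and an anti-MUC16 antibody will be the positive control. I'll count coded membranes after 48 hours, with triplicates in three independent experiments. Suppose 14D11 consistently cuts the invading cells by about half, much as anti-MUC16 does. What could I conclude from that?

I first ask whether antibody blockade suits this target. It relies on the protein working outside the cell, and secreted galectin-3 does, binding glycans on MUC16 and on Matrigel's laminin. Assuming roughly 0.5 mL, 50 µg gives about 0.7 µM antibody, some 45 times the Kd, which is ample if it stays in the chamber.

Could it be blocking other galectins? Their shared fold makes that conceivable, but their sequences differ considerably, and a cross-reaction strong enough to halve invasion seems unlikely.

I also wonder about nonspecific effects, which neither untreated cells nor anti-MUC16 would reveal. Clean mouse IgG at this concentration should not halve invasion, and without effector cells or active complement I expect little killing. Azide in the stock could matter over 48 hours, so I would use preservative-free antibody, with a matched isotype control and a parallel viable cell count.

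I would read the result as evidence that extracellular galectin-3 contributes to Matrigel invasion by these cells, and I expect those controls to bear that out. I would not infer that galectin-3 accounts for exactly half of invasion, or that it acts through MUC16, since similar inhibition does not establish a shared pathway.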